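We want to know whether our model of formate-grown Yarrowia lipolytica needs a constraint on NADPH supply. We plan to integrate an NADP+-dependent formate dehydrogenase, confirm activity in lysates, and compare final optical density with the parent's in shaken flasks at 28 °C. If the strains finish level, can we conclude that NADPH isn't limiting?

Your inference assumes that the intervention does only one thing. Growth sums all its effects, so a real benefit and an accompanying injury can add up to nothing.

Here, formate inhibits respiration and generates reactive oxygen species (ROS), and extra NADPH may raise them further, possibly by leaking electrons to oxygen. The lysate would look fine, and you could omit a constraint that really exists.

An NADPH-supplying enzyme can therefore hide its own benefit, although results vary between labs and you need to check your strain. Grow three clones each of parent and engineered strain with 10 mg/L of the antioxidant butylated hydroxytoluene or solvent alone. Masking requires that protection raises the engineered-to-parent biomass ratio and puts the engineered strain ahead. Measure ROS too, because a tie remains inconclusive if they stay high despite treatment.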